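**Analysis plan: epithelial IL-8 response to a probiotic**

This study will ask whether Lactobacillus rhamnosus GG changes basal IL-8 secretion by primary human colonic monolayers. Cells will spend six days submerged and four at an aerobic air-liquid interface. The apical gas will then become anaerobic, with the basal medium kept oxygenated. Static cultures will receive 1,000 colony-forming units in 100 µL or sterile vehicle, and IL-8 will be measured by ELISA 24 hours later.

**Eligible cultures.** Only monolayers on collagen-film 8 µm PET will be analyzed, since these stay intact through the exposure. Standard Matrigel-coated 0.4 µm PET gives healthy-looking sheets in air, but damage appears under anaerobic gas and most cells die or detach during a day with this organism. IL-8 from those wells would be confounded by cell loss.

**Preparation.** Membranes (100,000 pores/cm²) will receive plasma (5 minutes), 5% aqueous 3-aminopropyltriethoxysilane (one hour), a wash and 1% glutaraldehyde (30 minutes), then be air-dried. Neutralized collagen I (200 µL, 1 mg/mL) will be gelled on each in a 12 mm mold (30 minutes, 37 °C), unmolded and dried (40 °C, at least 5 hours). Water rinsing, mounting on oxygen-impermeable inserts, disinfection, rinsing and 1% Matrigel coating will follow.

**Integrity.** We will report live-cell coverage over the entire membrane, because the dead fraction among attached cells overlooks those already shed.

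**Comparison.** The support alone increases basal IL-8 roughly eightfold at the aerobic interface. The primary outcome will therefore be the ratio of inoculated to vehicle cultures, both grown on collagen film.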